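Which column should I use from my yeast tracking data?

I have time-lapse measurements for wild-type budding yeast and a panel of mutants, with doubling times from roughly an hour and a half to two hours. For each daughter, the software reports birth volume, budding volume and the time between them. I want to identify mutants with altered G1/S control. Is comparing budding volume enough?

No, use the time column. Within your growth range, daughters born equally large wait about equally long, so slow growers bud smaller even with intact control. Volume can thus mimic a missing inhibitor or disguise a delay.

Bin cells by birth volume over the range shared with wild type. In each bin, take the mutant's median G1 duration minus wild type's, then average. Negative means early exit, and positive means late.

This assumes that mutations slow growth as nutrients do. Check that size-matched wild-type timing holds on carbon sources spanning your rates.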